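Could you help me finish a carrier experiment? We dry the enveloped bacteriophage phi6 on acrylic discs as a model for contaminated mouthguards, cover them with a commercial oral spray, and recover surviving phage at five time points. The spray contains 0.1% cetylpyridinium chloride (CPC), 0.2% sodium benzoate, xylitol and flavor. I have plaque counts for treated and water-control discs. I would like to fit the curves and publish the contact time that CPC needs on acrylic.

Repeat the time course with pure CPC before publishing a contact time for the compound. Benzoate can inhibit CPC, and your spray has about 14 mM of it against 3 mM CPC. Even an excellent curve fit could therefore give a time much longer than CPC itself needs.

Treat parallel discs with the spray, 0.1% CPC, 0.1% CPC plus 0.2% sodium benzoate, and ideally the spray base without CPC. Use the same drying conditions, soil, liquid volume and pH throughout. Neutralize promptly, and verify that each neutralized liquid permits phage recovery and a healthy host lawn.

Plot log10(control titer / treated titer) against time. If adding benzoate lowers the curve beyond disc-to-disc variation, you have antagonism. If both CPC treatments leave no plaques, sample earlier. Should the mixture still outperform the spray, check the other ingredients and the spray's actual CPC content.

The evidence for this interaction is limited, so these discs must establish its size for phi6. Your present curves give the contact time for the spray only.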